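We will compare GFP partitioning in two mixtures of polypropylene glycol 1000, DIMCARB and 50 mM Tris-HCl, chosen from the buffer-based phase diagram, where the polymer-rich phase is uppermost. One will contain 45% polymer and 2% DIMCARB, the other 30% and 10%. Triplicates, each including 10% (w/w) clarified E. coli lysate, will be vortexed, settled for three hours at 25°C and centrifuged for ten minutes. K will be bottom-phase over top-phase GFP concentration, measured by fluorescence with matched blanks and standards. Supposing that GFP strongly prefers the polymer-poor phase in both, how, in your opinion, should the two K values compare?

GFP should pass from the lysate into the polymer-poor phase and stay fluorescent in this mildly alkaline medium. Some may lodge at the interface, but that would reduce recovery without reversing its preference, and matched standards cover solvent effects on brightness.

The vulnerable step is equating that phase with the bottom layer. Hydrated PPG has a density of roughly 1.01–1.02 g/mL. With 10% DIMCARB, the aqueous phase should be comfortably denser, roughly 1.03 or more. With 2%, it is only around 1.01, so the order could hinge on a few thousandths of a gram per millilitre. Your diagram was made without lysate, which is a tenth of the mixture. Its solutes add some weight to the aqueous phase, but it can also redistribute water and polymer enough to erase so small a margin. Centrifugation simply enforces whichever order results.

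I expect K well above 1 for 30% polymer with 10% DIMCARB. For 45% with 2%, my best bet is inverted layers and K well below 1 despite the same preference, although densities this close need a test. Identify the layers in the complete mixtures by seeing which mixes freely with a drop of aqueous DIMCARB, then report polymer-poor over polymer-rich concentration. That ratio should be large in both.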